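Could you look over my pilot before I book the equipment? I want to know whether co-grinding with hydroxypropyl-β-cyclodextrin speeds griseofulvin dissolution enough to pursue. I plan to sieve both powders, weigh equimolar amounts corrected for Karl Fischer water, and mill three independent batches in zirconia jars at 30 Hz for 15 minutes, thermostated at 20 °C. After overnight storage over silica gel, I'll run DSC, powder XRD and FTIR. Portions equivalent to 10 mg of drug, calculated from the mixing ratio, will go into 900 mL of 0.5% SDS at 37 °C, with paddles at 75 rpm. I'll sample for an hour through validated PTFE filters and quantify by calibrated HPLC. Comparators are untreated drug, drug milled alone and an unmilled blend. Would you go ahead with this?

The first thing to consider is whether the medium can show a difference in rate. Your dose gives about 11 micrograms per millilitre, close to griseofulvin's solubility in water, but 0.5% SDS is above its critical micelle concentration and should raise that limit many times over. Saturation is therefore unlikely to flatten the curves. SDS also improves wetting and can compete for the cyclodextrin cavity, so it may shrink the apparent advantage. However, the cyclodextrin will be so dilute that little complex would persist anyway. You are mainly measuring how quickly the solid releases drug, which is your question.

Milling can also speed dissolution simply by reducing particle size or crystallinity, while cyclodextrin can help just by dispersing the powder. Drug milled alone and the unmilled blend cover those explanations. Amorphous griseofulvin may recrystallize overnight, but cool milling and dry storage limit that risk, and XRD will show the state of the material you actually test. A missing melting peak would not prove inclusion, but your decision does not require that proof.

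Calculating the dose from the mixing ratio deserves a closer look, because the powder can lose water over silica gel or leave material on the jar walls. The blend is roughly four-fifths cyclodextrin by mass, so drying might shift drug content by a few percent, as a rough estimate. That is small beside an improvement worth pursuing. Substantial selective loss is unlikely in a finely co-ground powder, and it should appear as an unexpected plateau or disagreement between batches. Validated filters and HPLC address adsorption and interference from the excipient.

I would book the equipment and go ahead as planned. I am fairly confident that none of these risks is large enough to mislead a pilot of this kind. A clear gain in early dissolution over both the milled drug and the unmilled blend would justify further work, although it would not yet establish better absorption or shelf stability.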